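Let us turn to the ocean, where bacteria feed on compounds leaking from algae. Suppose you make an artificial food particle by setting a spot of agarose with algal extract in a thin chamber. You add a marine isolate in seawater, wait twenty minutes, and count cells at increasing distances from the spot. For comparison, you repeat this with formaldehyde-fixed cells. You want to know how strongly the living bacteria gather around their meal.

First, get a baseline from cells that swim. Put the live isolate around agarose made with plain seawater and, if you have one, put a motile mutant that cannot sense the extract around the real thing.

Why won't dead cells do? When you fill the chamber, a layer of cell-free liquid probably stays against the gel. Imagine it is fifty microns thick. Crossing time is width squared over twice the diffusion coefficient, which means seconds for a swimmer and nearly two hours for a dead cell. So expect an empty moat, then a plateau. Divide by that moat and anything that swims looks attracted.

Instead, image everything at the same time after loading, count in ten-micron bands from the actual gel surface, and scale each curve to its distant level. Then divide your test curve by the swimming baseline.

Now, we are extrapolating from limited E. coli evidence, and the mechanism is unconfirmed. So try fixed cells around a plain spot. The moat should appear straight away, and live cells should enter it.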